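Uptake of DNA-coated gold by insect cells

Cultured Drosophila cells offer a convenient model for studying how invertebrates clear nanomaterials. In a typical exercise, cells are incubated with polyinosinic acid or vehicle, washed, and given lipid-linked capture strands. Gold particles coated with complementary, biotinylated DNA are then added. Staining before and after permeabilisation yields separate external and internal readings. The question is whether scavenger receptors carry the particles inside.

A smaller internal reading cannot settle this question, because it reflects both how many particles attached and how readily they entered. Capture strands might seem to guarantee equal attachment, yet prior exposure to an inhibitor can diminish even anchored binding. The sensible forecast is a decline in both readings.

With buffer and timing held constant, measure background-corrected fluorescence per cell. Divide treated by vehicle values to obtain an external ratio, S, and an internal ratio, I. Should both be near one half, for instance, weaker attachment might be the whole explanation. An I far smaller than S points to an additional defect in entry.

Halving attachment need not halve uptake, however. For a firmer comparison, give vehicle cells a range of particle doses and plot internal against external signal. Treated cells falling beneath this curve take in less than their binding predicts. Repeat with another anchor and with none before assigning a receptor class.

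Support for this forecast is limited to DNA spheres on endothelial cells. Binding measured at 4 °C tests whether it extends to insect cells and coated gold.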